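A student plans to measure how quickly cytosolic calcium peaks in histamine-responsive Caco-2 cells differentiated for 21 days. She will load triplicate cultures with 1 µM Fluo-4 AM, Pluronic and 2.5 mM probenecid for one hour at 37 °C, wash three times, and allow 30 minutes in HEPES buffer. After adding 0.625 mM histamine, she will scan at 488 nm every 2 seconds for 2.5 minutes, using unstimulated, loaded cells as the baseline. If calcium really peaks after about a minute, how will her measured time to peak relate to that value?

Fluo-4 is trapped in cells when esterases remove its AM groups, and it then binds calcium reversibly within milliseconds, so its brightness closely follows a response lasting many seconds. Could continued dye activation or illumination create a rising signal of its own? The washes and 30-minute rest leave little ester to cleave, probenecid limits dye export during loading, and about 75 scans at ordinary power should cause little drift. Any such drift would also appear in the unstimulated cells, and would be too slow to move a distinct peak appreciably.

Her measured time to peak should therefore match the true value of about one minute, to within a few seconds.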